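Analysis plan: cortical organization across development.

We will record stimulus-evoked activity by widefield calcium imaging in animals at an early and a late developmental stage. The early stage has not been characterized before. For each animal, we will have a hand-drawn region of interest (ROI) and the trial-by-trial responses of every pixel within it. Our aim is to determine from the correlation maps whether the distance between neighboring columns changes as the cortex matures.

The deciding analysis will compare each animal's estimate with one obtained from its ROI alone. A direct age comparison is insufficient because wavelet fits always select a wavelength. When activity is widespread, ROI edges can supply a realistic value that repeats across animals.

1. We will filter broadly, passing 0.05–3.2 mm, to avoid creating periodicity. We will look for repeating patches and for a dip and rebound in correlation with distance, as opposed to a steady decline.

2. We will fit Morlet wavelets to maps from a grid of seeds, using k = 7, 24 orientations and 0.005 mm steps over a range bracketing the expected spacing. The best local wavelengths will be averaged within each animal.

3. We will fill each animal's ROI with a constant correlation and fit it identically to obtain that animal's null. Should the pipeline subtract the mean, we will use a smooth, nonperiodic decay with matched noise. Evidence on the size of the edge effect is limited, so we will not borrow null values.

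4. At each stage, we will run a paired test of real against null wavelengths across animals, reporting both values and the confidence interval of their difference.

5. We will apply the early ROIs to clearly modular maps and refit them. Preserved spacing will show that these ROIs can reveal comparable columns.

6. We will interpret an age difference as column spacing only if both stages show repeating patches and depart from their nulls. Otherwise, we will state that spacing could not be established at the failing stage.

Matching the null will not count as proof of absence, since true spacing could coincide with it or be masked. We would follow up with two-photon imaging, where high correlations for both near pairs (under 100 µm) and distant pairs (300–400 µm) would indicate widespread coactivation. Conclusions will cover evoked activity only.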